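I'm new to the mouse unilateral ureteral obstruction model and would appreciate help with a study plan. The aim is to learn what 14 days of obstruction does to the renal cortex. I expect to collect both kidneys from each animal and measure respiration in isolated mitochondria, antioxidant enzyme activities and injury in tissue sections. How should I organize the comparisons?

Build the study around three groups of kidneys: obstructed, contralateral and sham. Harvest the sham-operated mice on day 14 too, ideally taking the matching side.

A simple paired analysis subtracts away whatever happens to both kidneys. Cortical mitochondria isolated from the unobstructed side lose about half their ADP-stimulated respiration on succinate, so pairing understates that injury, and agreement between sides is no evidence of health. This is established in male BALB/c mice, and your shams will show whether it holds in other animals.

Include succinate plus rotenone, because pyruvate plus malate misses the contralateral deficit. Then compare contralateral with sham for each remaining endpoint. Mitochondrial glutathione peroxidase and cytosolic catalase activities rise only contralaterally, which can look like a fall on the obstructed side. Contralateral sections also show increased tubular apoptosis, proliferation and lipid peroxidation.

Accept that kidney as a substitute only where the confidence interval for its difference from sham excludes a meaningful change. For this study, calculate every effect of obstruction against the shams.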